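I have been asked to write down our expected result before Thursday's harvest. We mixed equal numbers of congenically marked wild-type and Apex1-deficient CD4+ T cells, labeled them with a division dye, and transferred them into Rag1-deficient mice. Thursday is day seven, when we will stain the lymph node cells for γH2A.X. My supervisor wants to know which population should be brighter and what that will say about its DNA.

What would generate the signal? Healthy dividing T cells stain strongly because γH2A.X follows replication and repair signaling. Without Apex1, abasic sites largely stay uncut, and cells divide less and die more. So I predict wild-type above knockout, even though the knockout carries more lesions. Findings differ between labs, so I will check that the knockout-to-wild-type intensity ratio falls below one within each host. The damage needs its own measurement. I will request a day-five cohort for an aldehyde-reactive probe assay and annexin V staining, expecting both to be higher in the knockout.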